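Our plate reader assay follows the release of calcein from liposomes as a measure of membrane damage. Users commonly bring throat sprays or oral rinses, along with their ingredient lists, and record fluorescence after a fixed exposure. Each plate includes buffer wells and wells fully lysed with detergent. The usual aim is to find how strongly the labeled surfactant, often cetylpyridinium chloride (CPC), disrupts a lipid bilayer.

1. **List any aromatic or hydrophobic anions, including preservatives.** They may tie up cationic surfactants, making a potent active look feeble. Compare quantities as mM = 10,000 × percent (w/v) / molecular weight.
2. **Always take potency from wells containing the pure active.** Product wells describe only that formulation, however reproducible they are.
3. **Add each suspect back separately, and include product and vehicle wells.** A silent vehicle cannot exclude inhibition, which shows only when the active is present. Match concentration, pH, osmolarity, lipid and timing.
4. **Calculate fractional release as (sample − intact) / (fully lysed − intact).** Check the fluorescence references for each formulation, because ingredients can alter the dye's signal. Lower release with an additive, beyond well-to-well variation, indicates antagonism.
5. **Dilute or read earlier if both treatments release everything.** Saturation hides differences.
6. **Compare the rebuilt recipe with the product.** A mismatch points to further interactions or a different surfactant content.
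7. **Measure the loss for each recipe.** Benzoate weakens CPC's virucidal action, but the evidence is modest and supplies no conversion for liposomes.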